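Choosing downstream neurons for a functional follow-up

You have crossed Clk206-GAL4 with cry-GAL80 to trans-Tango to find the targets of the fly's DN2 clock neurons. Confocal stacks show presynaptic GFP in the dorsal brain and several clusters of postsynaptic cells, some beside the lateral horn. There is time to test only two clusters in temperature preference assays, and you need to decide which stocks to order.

Identify the presynaptic cells before ranking their partners. Choosing the brightest clusters assumes that cry-GAL80 silenced every CRY-positive group. With this driver, s-LNvs and DN1as can stay active and label partners of their own. No general failure rate is established, so inspect your own brains.

Start with all cell types of the parent driver, and dismiss each only when counterstaining shows that it lacks presynaptic GFP. Identify somata by position, PER and PDF.

Map the unwanted arbors next. PDF-positive s-LNv fibers terminate near the DN2 somata, while DN1as branch around the calyx and in the posterior lateral horn. Partners in those places may belong to either the target or its neighbors. Attribute the remaining midline and anterior branches tentatively to DN2s, and leave shared paths unresolved.

Proximity cannot establish which cell labeled a partner. Confirm the DN2 arbor and repeat trans-Tango with independent, narrower drivers. Check those as well, since Clk9M-GAL4 with Pdf-GAL80 sometimes includes DN1as. Order stocks for clusters that recur across drivers, especially in brains where only DN2s carry GFP.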